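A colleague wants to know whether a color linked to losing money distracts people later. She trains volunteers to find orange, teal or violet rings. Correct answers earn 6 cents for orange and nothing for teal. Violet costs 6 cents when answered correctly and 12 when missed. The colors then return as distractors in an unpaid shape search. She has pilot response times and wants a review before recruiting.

Finding violet saves 6 cents, so any capture could reflect reward. Score every error and timeout as zero. Make correct violet answers lose 10 cents 80% of the time and win 10 otherwise, reverse those odds for orange, and leave teal unpaid. Say only that money can be won or lost. Volunteers should largely keep answering, though she should confirm this by piloting. To offset extra violet misses, always present the color with the fewest correct answers. Afterward, ask what determined payment, because deliberate skipping predicts violet capture, especially in those mentioning color.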